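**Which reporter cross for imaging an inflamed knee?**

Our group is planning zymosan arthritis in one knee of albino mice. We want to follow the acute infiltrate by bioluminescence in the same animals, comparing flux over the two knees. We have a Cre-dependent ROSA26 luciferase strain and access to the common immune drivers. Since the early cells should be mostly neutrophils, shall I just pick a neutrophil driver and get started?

Run a small pilot before committing, and have LysM-Cre ready as your alternative if you start with S100A8-Cre.

The reason comes from the eye. Primed mycobacterial uveitis in albino mice is also rich in neutrophils, but S100A8-Cre luciferase gives no trustworthy acute difference between the affected and unaffected sides in live animals. LysM-Cre gives a modest one, strongest at about two days. Whether joints behave similarly is unsettled, as is the performance of other neutrophil drivers. Still, matching the commonest cell plainly does not guarantee a signal.

Here is how I would adapt the check to knees.

1. Use several zymosan mice and several shams injected with vehicle. Keep the opposite knee uninjected in both groups, so you can see how much the sides differ without arthritis.
2. Take images before induction and when you expect myeloid cells to peak in your model.
3. As starting settings, borrow the eye protocol of three or four exposures, each three minutes long, from ten minutes after luciferin.
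4. Confirm arthritis independently, for example by histology after the last image. Otherwise, a dim knee could just mean a missed injection.
5. Divide each knee's flux by that of a fixed patch of fur away from the joints, then subtract the uninjected side. This adapts the head fur correction used for eyes, which is practical but not proven best.
6. Look for a consistent excess in arthritic knees beyond both baseline and sham differences. A couple of good pictures do not count as a pass. Failure tells you that the line misses the inflammation, without telling you why.

If you end up with LysM-Cre, call its light a relative myeloid signal and get the neutrophil fraction from Ly6G flow cytometry.

Keep S100A8-Cre if it passes. If it fails despite confirmed arthritis, put LysM-Cre through the same test, and move to flow cytometry if that fails too.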